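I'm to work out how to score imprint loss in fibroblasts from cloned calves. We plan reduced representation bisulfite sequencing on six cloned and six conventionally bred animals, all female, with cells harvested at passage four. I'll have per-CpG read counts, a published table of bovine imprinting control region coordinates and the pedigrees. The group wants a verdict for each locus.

If I begin by intersecting with that table, a line drawn by someone else decides which measurements I ever see. Fixed entry requirements lose the real cases that differ from those used to set them, and nobody examines the rejects. Amyloid screens have this trouble: insist that aggregates dissolve on boiling, as the familiar ones do, and the toughest amyloids are scored as negative.

My requirement would be a position inside an interval. But catalogue edges are approximate, and my reads will come in patches that could land just outside them. I'd understate loss, or call a well-sequenced locus uncovered. In mouse stem cells, an annotation that splits or truncates the real region can hide nearly all its signal. For cattle that's only a suspicion, so I'll inspect before scoring.

I'll test CpGs genome-wide, then plot every covered site at each locus, including gaps and 1–2 kb of flank. Where adjoining CpGs sit near 50% in controls and fall severely in affected clones, I'll merge or extend the intervals, stopping where the pattern or coverage ends. Important revisions will need confirming in other animals. Then I'll fix the boundaries for everyone, average all adequately covered CpGs, and report scores under both sets of coordinates.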